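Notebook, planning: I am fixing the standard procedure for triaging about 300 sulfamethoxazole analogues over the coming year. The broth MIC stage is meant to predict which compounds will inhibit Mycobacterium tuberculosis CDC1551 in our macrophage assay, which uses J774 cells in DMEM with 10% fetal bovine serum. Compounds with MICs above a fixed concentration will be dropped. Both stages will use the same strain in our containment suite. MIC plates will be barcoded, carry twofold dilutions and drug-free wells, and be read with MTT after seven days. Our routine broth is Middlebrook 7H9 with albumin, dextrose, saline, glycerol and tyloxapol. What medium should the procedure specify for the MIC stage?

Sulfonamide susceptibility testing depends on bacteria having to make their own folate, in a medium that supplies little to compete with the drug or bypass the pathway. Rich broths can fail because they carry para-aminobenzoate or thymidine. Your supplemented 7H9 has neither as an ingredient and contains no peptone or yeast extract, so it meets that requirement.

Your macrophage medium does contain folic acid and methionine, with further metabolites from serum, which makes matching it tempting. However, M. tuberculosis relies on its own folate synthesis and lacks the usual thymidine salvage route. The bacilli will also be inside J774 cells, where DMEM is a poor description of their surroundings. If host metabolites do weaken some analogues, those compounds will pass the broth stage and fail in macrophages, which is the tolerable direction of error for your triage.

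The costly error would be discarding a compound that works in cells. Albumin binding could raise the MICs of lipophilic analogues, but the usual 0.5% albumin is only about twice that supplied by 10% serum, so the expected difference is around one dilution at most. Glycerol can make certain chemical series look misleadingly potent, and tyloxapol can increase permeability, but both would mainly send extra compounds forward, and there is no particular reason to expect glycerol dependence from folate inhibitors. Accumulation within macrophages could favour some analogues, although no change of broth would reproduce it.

Once a sulfonamide slows new folate synthesis, the bacillus lives on the folate it can recycle, and methylfolate returns to use only through methionine synthase. Does that step run alike in both your assays? One of the two synthases, MetH, requires vitamin B12, while the other, MetE, is switched off by it. Your broth has no B12, but serum-fed cells do, so the two stages may rely on different enzymes.

That would matter little if both enzymes worked. The rest could not be reasoned from your set-up and rests on a small body of experimental evidence about CDC1551: its MetH is defective, and B12 tends to make it far more sulfonamide-susceptible, even when methionine is provided for growth. Macrophages appear to supply enough B12 to do this. Unsupplemented broth therefore risks exactly the false rejections you need to avoid.

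Specify your usual 7H9 with 1 µM cyanocobalamin and 1 mM L-methionine added, and base triage on those MICs. Confirm once, using sulfamethoxazole with and without B12, that the shift appears in your broth. Because B12 may slow this strain, require good drug-free growth before reading any plate.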